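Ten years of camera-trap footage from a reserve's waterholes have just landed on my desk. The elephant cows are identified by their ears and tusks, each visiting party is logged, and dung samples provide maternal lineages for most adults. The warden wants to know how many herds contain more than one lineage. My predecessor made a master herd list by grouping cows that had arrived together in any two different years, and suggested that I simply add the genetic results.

What would that list do with two herds that began travelling together only in year eight? After two years of joint arrivals, it would combine them for the entire decade. I would report one mixed herd and lose the history explaining it. Whole parties meet at once, so there would be no lone connecting cow to give it away.

The list therefore has to wait until I have taken the footage apart by year. Within each candidate herd, I will double the days two cows arrived in one party and divide by the sum of their days filmed. Leading-eigenvector modularity on each annual matrix will suggest subsets, with about 0.3 as my rough signal. A year with few visits may hide them.

Then I will follow how often those subsets arrive jointly and separately. Steady progress towards permanent company earns two herd names and a merger date. Ups and downs earn one name with subgroup labels.

Only then will I add lineages. This approach has limited support, from whales, and no proven dividing line, so the warden gets counts under both definitions.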